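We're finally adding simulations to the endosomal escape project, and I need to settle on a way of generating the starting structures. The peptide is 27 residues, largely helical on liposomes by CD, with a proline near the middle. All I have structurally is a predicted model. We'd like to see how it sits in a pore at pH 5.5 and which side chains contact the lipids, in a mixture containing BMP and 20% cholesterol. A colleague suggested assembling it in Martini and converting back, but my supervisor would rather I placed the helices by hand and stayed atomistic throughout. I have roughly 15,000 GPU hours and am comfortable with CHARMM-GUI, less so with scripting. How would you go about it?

I'd place the helices by hand and stay atomistic. It suits your CHARMM-GUI experience, and standard Martini fixes secondary structure, so your predicted proline kink would be built into the pore it assembled.

First run one peptide on the bilayer with CHARMM36m, three times for 1 µs each, and compare helicity with your CD. Set protonation for pH 5.5, trying histidines both charged and neutral if you have any. Check early that your BMP isomer is available in the builder.

Next, arrange four, six and eight copies in rings with their polar faces inward, using PyMOL, and upload each to Membrane Builder with pore water, 300 to 400 lipids and 150 mM salt. Release the restraints over 50 to 100 ns so headgroups can enter the pore, then run three 2 µs replicas each at 310 K. At around 100 ns per GPU day, that costs about 4,300 hours, leaving room for antiparallel arrangements and extensions.

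Trust contacts that recur across independent builds, and reshuffle the lipids for each replica, because BMP and cholesterol mix slowly. A pore surviving this long is plausible, but may not be the preferred state.

If every pore closes or the lipid contacts depend on the build, use Martini to explore packing with both straight and kinked helices, then convert back with CHARMM-GUI. In Martini 2, favour the continuous helix if oriented CD indicates that the peptide spans the membrane, since a hinge at the proline can trap U shapes that survive conversion. That may not happen with your peptide, so count spanning and U-shaped copies in both versions.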